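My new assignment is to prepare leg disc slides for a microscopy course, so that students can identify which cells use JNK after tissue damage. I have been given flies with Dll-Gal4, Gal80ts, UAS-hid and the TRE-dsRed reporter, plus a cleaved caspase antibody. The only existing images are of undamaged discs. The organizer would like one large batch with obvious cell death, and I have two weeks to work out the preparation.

The most dramatic damage could teach the wrong answer. After long induction, dying cells can lose a transcriptional reporter and leave only survivors glowing, yet immediately after brief induction it has barely appeared. I need the interval between those stages. Six hours at 30 °C plus six at 18 °C suits puc-lacZ in wings, but may not transfer. I will try that pulse with 0, 6, 12 and 24 h of recovery, alongside hid-free controls, and pick whichever shows dsRed in caspase-positive cells. If only survivors glow amid widespread death, I will heat for less time.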